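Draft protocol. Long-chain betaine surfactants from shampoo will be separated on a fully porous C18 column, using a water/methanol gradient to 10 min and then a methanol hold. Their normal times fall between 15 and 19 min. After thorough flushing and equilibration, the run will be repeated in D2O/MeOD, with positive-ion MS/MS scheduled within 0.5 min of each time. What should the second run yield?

Comments. Residual ordinary water would blur the hydrogen count, but your flushing deals with that. Less secure is the assumption that timing survives a solvent swap once the gradient has finished. Rapidly changing composition probably hides differences that steady conditions expose, by a mechanism still unknown.

Your betaines all elute under steady conditions, so the run may yield no useful spectra, making them seem lost. On Kinetex C18 EVO, surfactants with a polar head and long apolar tail can move from the hold to sharp peaks near the gradient's end in D2O/MeOD, up to about 10 min early. That evidence mainly concerns anionic compounds, so for your betaines and column it is a suspicion to test.

1. Inject long-chain betaine standards in both eluents, recording full scans throughout.
2. Acquire MS/MS from 8 min to beyond 19 min, since some peaks may stay put.
3. Look first between 10 and 13 min, confirming partners by accurate mass and fragments.
4. Plot deuterated against normal retention, and narrow the hold windows only when the direction and size of any shift are clear.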